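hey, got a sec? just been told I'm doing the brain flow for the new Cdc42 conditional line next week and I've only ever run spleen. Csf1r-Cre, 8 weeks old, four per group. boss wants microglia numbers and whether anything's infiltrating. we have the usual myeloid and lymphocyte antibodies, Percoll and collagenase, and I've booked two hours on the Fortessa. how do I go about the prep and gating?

I'd use a short digest, a 30% Percoll spin and counting beads. Practice on a spare mouse first, since brain gives far fewer cells and more debris than spleen.

1. Perfuse with 20 ml cold PBS so blood doesn't pass for infiltrate. Remove the meninges and weigh the tissue.
2. Mince and digest for 30 minutes at 37°C in 1 mg/ml collagenase with 50 µg/ml DNase I. Strain at 70 µm and wash.
3. Spin in 10 ml of 30% isotonic Percoll at 700 g for 20 minutes, room temperature, brake off. Aspirate all the floating myelin and wash the pellet.
4. Add viability dye and Fc block, then stain for CD45, CD11b, Ly6C, Ly6G, CD3 and CD19 for 25 minutes on ice. Wash and add beads.
5. Gate live CD45+ singlets. Take Ly6G+ neutrophils, Ly6C high monocytes, then T and B cells. Among the rest, microglia are CD45 low to intermediate and normally CD11b+.

Check the whole CD11b range against a fluorescence-minus-one control before gating. Developmental Arp2/3 loss can leave some microglia CD11b low without a clear CD45 rise. Cdc42 acts upstream and may or may not do the same, so if you see two populations, count both.

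Expect very roughly 100,000 to 300,000 microglia per brain. Alternate genotypes during processing, and book a third hour if you can.

If microglia and infiltrate merge on CD45, add CD44 or P2RY12, though P2RY12 can fall in mutants. Csf1r-Cre also deletes in peripheral leukocytes, so run blood alongside. Keep one hemisphere fixed for Iba1 counts, checked against PU.1, because mutant cells may survive the prep differently.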